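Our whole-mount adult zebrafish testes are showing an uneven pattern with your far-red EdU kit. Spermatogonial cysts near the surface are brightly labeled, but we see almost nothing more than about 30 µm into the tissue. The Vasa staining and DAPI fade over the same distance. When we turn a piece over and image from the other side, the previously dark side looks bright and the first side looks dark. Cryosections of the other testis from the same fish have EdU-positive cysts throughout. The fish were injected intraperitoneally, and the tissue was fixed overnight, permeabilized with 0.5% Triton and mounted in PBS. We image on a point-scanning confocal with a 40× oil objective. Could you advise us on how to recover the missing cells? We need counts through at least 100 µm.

Your cells are labeled, but you're losing the light with depth. Flipping the tissue reverses the pattern, which points to scattering and the refractive mismatch between oil and PBS.

- Clear your existing pieces overnight in a medium near index 1.52, such as RapiClear 1.52, and mount in it with spacers. Test one piece for dye retention first.
- Alternatively, use 80% glycerol with a glycerol objective, though it clears less well.
- Check that the working distance comfortably exceeds 100 µm, and keep the tissue against the coverslip.
- Increase laser power with depth, counting only where DAPI nuclei remain distinct.

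If Vasa alone stays dim after clearing, extend antibody incubations to two or three days. If depth remains limiting, count serial cryosections or image 50 µm vibratome slices from both sides.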